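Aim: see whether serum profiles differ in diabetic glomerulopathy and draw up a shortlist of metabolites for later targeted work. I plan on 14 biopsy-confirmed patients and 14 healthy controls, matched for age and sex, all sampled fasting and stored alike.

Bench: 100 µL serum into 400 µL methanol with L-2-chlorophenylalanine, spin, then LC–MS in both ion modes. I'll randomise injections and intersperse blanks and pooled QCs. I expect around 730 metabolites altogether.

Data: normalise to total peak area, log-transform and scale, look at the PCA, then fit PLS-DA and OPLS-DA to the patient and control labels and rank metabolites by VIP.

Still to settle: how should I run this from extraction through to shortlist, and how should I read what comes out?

With about 730 metabolites and 28 people, PLS-DA and OPLS-DA can separate even random labels, and some VIP scores will always exceed 1. The score plot alone therefore proves nothing. For noise to explain the whole separation, however, the biological differences would have to be small. Diabetes with kidney damage should substantially shift glucose, 1,5-anhydroglucitol and, where filtration is reduced, many retained solutes. Overfitting is more likely to scramble the lower rankings than to invent the overall difference.

Attribution is a firmer limit. Healthy controls differ from these patients in glycaemia, medication and probably filtration, any of which could produce a leading hit. That is acceptable for a shortlist, but cannot establish specificity for glomerulopathy.

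Extract cold in random order, condition the column with pooled QC, and repeat that QC every five to eight injections. Check the internal standard, correct drift, and remove blank-associated features and those with QC variation above about 30%. Merge adducts and flag drugs. Compare total-area with probabilistic quotient normalisation, since abundant peaks can shift the denominator. After confirming tight QC clustering on PCA, fit few components, cross-validate with scaling and any selection inside the folds, and compare Q² against about 1,000 label permutations. Use the VIP ranking only if the model passes.

The likeliest result is a real difference, probably already visible on PCA. Shortlist metabolites combining stable VIP above 1, a useful fold change and a false discovery rate below about 5–10%, then confirm their identities against standards. Read them as candidates associated with diabetic kidney disease, check their relation to eGFR, HbA1c and treatment, and include diabetic patients without kidney disease in the targeted study.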